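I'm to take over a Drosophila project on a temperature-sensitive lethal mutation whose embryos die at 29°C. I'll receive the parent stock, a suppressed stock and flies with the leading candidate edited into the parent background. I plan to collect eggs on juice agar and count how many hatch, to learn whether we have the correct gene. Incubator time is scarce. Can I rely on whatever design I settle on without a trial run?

I can rely on the logic of the controls, but I can't assume that any particular temperature will work.

The risk is treating poor hatching at 29°C as a verdict. In C. elegans, a real suppressor can look nearly useless after being recreated, yet rescue clearly half a degree cooler. That comes from a single allele. Whether my flies do the same is something I have to find out.

First, I'll collect from the edited flies at 29°C and at a slightly milder setting, starting with 28.5°C. I'll measure temperature next to the agar, since so small a gap is easily lost.

Second, the parent stock gets a plate beside every edited collection. Its eggs may also hatch better when cooler, so its surviving fraction at each setting is my reference. If the candidate itself costs viability, the reference becomes the parent's fraction times the fraction for flies carrying only the candidate.

Third, before giving up on the gene, I'll restore its wild-type sequence in the suppressed stock and compare that with the unaltered suppressed stock at 29°C.

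Which parts can I trust in advance? The matched parent comparison needs no pilot to justify it, as it separates rescue from the effect of cooling in any organism. The reversion is equally sound: if removing the change removes rescue, that stock needs it. What I can't trust untested is that cooling will uncover anything in flies, or that half a degree is the right step. Even in worms it is only a working value. My first paired collections will have to serve as that trial, and a negative won't exclude the gene.

If rescue is obvious at 29°C, I'll accept the gene and release the second incubator. If it is clear only when cooler, I'll keep a partial suppressor. If both fail, I'll keep the candidate only if reversion wipes out or clearly cuts rescue.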